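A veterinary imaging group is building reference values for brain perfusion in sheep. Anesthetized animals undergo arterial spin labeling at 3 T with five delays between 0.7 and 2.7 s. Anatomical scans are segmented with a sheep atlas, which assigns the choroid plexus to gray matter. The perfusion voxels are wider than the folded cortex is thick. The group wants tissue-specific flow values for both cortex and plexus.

**1. The usual correction fits only gray and white matter, wrongly assuming that cerebrospinal fluid (CSF) holds no label. What follows?**

Long-lived labeled water in CSF is attributed largely to adjacent gray matter. In people, this means about 10% extra cortical signal and 30% extra plexus signal at common delays. The amounts may differ in sheep.

**2. What should the group calculate instead?**

After registering the fractions and subtracting a fitted arterial term, they should model each difference image as ΔM = fGray·sGray + fWhite·sWhite + fCSF·sCSF, where f denotes volume fraction and s denotes pure signal. Least squares over local patches, such as 5×5 voxels, gives sGray, whose time course is fitted for flow. Since accuracy gains have only been simulated, they should also try omitting CSF and see whether estimates rise along sulci and ventricles.

**3. Could sCSF supply a reference value for blood–CSF exchange?**

It could not. Arteries lie within the fluid spaces, and neither masking nor subtraction fully clears their signal. It serves only as a nuisance term.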